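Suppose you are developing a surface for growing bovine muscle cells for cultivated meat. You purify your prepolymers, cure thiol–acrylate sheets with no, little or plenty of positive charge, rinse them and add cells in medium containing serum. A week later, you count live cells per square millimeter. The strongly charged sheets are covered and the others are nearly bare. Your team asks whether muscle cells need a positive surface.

You cannot tell them yet. Clean ingredients do not guarantee a clean gel. Something left after curing, probably loose polymer or solvent, can hinder attachment, and strong charge compensates for it. That can create a tenfold advantage which vanishes with proper washing.

So dialyze finished sheets of every formulation for several days in abundant water, changed daily, and disinfect them for an hour in 70% ethanol. Prepare rinsed sheets too, with and without ethanol. Wash them all three times in sterile PBS, give them an hour in medium at 37°C, and seed them together beside plastic controls. Count after a few hours, then record counts and shape on days 3 and 7.

Now divide charged by neutral density for each treatment, and test the interaction by two-way ANOVA across biological replicates. If the neutral sheets recover and the ratio nears one, charge was dispensable.

The evidence here is slim, which is why you run the comparison yourself. Muscle cells may still need adhesive motifs, especially without serum.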